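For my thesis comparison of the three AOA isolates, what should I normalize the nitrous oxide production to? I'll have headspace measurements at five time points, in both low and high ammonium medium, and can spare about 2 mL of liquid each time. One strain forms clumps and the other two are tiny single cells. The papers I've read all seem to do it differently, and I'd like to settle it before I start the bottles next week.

Normalize to nitrite produced, reporting N₂O-N as a percentage of nitrite-N. That compares strains per unit of ammonia oxidized, is unaffected by clumping and needs only about 100 µL per sample. Cell counts would be unreliable for the clumping strain.

For each bottle, take the slope of cumulative N₂O-N against cumulative nitrite during active oxidation. Include dissolved N₂O, correct for gas and liquid removed, and remember the two nitrogens per molecule. Use at least three bottles per condition, plus cell-free controls with nitrite for abiotic production.

Spend the spare liquid on ammonium and pH, since high ammonium bottles can acidify more and change the yield. If you also want a biomass-specific rate, harvest whole bottles for protein at the end.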